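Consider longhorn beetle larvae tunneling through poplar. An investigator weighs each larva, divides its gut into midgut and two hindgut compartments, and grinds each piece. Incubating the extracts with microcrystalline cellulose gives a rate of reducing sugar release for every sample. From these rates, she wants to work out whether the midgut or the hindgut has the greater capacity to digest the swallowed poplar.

Grinding pools two sources of activity, so a segment yields S = L + W, where L comes from the lumen and W from the wall. Midgut wood stays inside the peritrophic membrane, where wall enzymes probably cannot reach it. The relevant quantity is therefore L.

Define the luminal share as f = L/S. For midgut m and hindgut h, it follows that

Lm/Lh = (Sm/Sh) × (fm/fh).

Whole segments give the right ratio only when the shares match. If the midgut's share were a fifth and the hindgut's nearly one, they would exaggerate the midgut's relative capacity almost fivefold. Body mass cancels, so normalizing cannot help.

Because S does not reveal f, she must separate before grinding. She should slit fresh segments in cold buffer, open the membrane, and rinse out all contents without scraping. Contents and walls each provide a supernatant and a detergent extract of the pellet. For each extract,

activity per gram = (µmol sugar/min) × (extract volume/assayed volume)/body mass.

She then adds the two luminal extracts, sums the hindgut compartments, and compares within larvae. Evidence for unequal shares is limited, so she should calculate f from her own fractions.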